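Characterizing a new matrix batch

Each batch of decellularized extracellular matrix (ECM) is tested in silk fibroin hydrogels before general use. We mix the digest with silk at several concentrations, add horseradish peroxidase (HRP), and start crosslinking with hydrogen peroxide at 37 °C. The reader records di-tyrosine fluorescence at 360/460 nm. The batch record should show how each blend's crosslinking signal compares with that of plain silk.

1. Give identical HRP and peroxide doses to silk, blends and ECM alone at each concentration. Together, the reagents can lower ECM's background for about ten minutes, especially at higher peroxide. Starting baselines and no-peroxide controls miss this loss.
2. Include ECM without HRP, which measures drift.
3. Read just before and after dosing, then at intervals of five minutes or less to catch the dip. F(0) is the earlier reading unless dilution is appreciable.
4. Zero ECM-only wells at tmin, when their average bottoms out: E(t) = F(t) − F(tmin). Start the curve there, because earlier crosslinking cannot be resolved.
5. Subtract F(0) from silk and blend wells, then compare each blend with silk plus E(t). The components may interact, so blend minus ECM need not equal silk crosslinking.
6. Record D = F(0) − F(tmin) for ECM, and try adding it to each blend's plateau. Mark conclusions that change as unresolved, since the loss within blends is unknown.
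7. Repeat this for every batch, because the supporting evidence is narrow. Batches without a dip need only ordinary subtraction.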